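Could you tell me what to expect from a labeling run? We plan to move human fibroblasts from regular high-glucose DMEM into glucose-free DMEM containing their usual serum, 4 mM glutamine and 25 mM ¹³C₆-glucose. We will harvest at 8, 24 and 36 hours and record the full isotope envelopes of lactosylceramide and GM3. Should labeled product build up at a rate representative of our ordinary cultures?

Your base medium leaves out a major nutrient, and cells that go short of one can make less product than they are capable of making. That is probably why fibroblasts traced with ¹³C₆-galactose reportedly label much less when glucose is lowered. Galactose is a poor fuel for them, so those experiments should keep 25 mM glucose.

For that to affect you, though, the finished medium would have to lack something. Your tracer is glucose itself, at the concentration the cells already live in, and they use the heavy form essentially as they use the light one.

Expect synthesis to continue as usual, with labeled product rising over time. It will spread across many masses, because glucose carbon reaches ceramide and sialic acid as well as the hexoses. Use the glucose-free base as planned, and sum the labeled forms at each harvest.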